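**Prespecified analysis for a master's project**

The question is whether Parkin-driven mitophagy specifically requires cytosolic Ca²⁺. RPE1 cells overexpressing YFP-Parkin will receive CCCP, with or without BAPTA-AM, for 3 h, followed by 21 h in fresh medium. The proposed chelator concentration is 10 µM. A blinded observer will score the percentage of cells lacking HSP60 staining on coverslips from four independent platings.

The primary comparison will be amended to vehicle versus 5 µM BAPTA-AM, paired by plating. This concentration partly inhibits clearance without measurably altering general autophagy in this line. The proposed 10 µM sharply cuts autophagic flux, so its block could not demonstrate specificity. Any additional concentration must first pass an LC3 flux check using bafilomycin A1. Whether 5 µM acts through chelation is unresolved. We will therefore report a decrease as BAPTA-AM sensitivity, and attribute it to Ca²⁺ only if triple IP3 receptor silencing, with its own flux control, agrees.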